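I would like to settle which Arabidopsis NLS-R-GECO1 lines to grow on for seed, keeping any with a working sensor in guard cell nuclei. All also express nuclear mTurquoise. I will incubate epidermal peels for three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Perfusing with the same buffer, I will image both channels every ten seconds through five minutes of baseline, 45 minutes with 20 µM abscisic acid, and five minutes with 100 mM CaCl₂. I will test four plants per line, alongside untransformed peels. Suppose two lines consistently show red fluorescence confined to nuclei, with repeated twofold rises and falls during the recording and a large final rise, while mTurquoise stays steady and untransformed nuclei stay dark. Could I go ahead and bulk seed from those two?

A red nucleus can brighten and dim because it drifts through focus, especially while a guard cell is changing shape. That would affect mTurquoise in the same nucleus too, so your steady reference channel argues strongly against movement. It also makes shrinkage an unlikely explanation for the final rise, even though 100 mM CaCl₂ is a considerable osmotic shock. Dark untransformed nuclei and the confinement of the signal rule out chloroplast fluorescence and other background, while bleaching cannot produce repeated rises.

R-GECO1 does respond to pH, and blue excitation can transiently brighten it. However, your illumination is the same at every frame, so it should not generate separate peaks followed by a surge just when calcium arrives. Repeated twofold changes from pH alone would require swings of at least several tenths of a unit in a well-buffered compartment. Calcium is the much simpler explanation. The sensor responds over the range of a few hundred nanomolar that guard cell transients cover, a doubling is comfortably within its capacity, and the large final rise follows a five-thousandfold increase in external calcium. That rise also shows that the sensor was not already saturated at rest.

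You could not be sure that abscisic acid caused the transients, since guard cells can oscillate spontaneously in opening buffers like this one. Does that affect which lines you keep? A spontaneous transient demonstrates a working sensor just as well as an induced one, so a vehicle control would not change your choice. Likewise, the low bath calcium or the ten-second interval might cause you to miss events in a quiet line, but neither undermines the events you saw in these two.

Consistent responses across four plants per line make me confident that both carry a functional nuclear sensor. Expression can weaken in later generations, as with any transgene, but more imaging of the parents would not settle that. Go ahead and bulk seed from both lines as planned.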